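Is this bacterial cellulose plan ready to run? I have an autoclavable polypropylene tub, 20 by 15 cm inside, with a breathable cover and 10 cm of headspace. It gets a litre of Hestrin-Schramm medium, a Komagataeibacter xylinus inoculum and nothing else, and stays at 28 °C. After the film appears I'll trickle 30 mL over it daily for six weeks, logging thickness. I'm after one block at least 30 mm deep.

Best answer: Ask what keeps the top of your block at the surface for those six weeks. You are relying on flotation while repeatedly adding liquid from above. Anything that grows against the air can be stranded that way: it slips under, and the organisms colonise the new surface without joining it to the old.

Your 30 mL over 300 cm² makes a layer 1 mm deep. That sounds harmless, but it will swamp the film as it grows heavier. Your log could show a rising total while the tub fills with separate sheets, and you'd have spent six weeks without getting a block.

Make one change before starting. Suspend woven stainless steel mesh from the tub's rim so that it can't sag or tilt, and bring the inoculated medium just up to it. The first film will grow into the weave and be held there. Buy a 1 mm aperture. Finer mesh looks easier to peel, but at about 0.2 mm the film never takes hold, and at 2 mm it embeds so firmly that more stays behind. Then feed as planned, leaving the mesh undisturbed until harvest.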